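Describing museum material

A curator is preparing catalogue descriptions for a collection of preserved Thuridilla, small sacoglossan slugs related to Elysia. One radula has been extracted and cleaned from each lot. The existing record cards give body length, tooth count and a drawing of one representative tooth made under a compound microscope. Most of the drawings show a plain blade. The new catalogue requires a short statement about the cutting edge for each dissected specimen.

Survey both limbs of each radula by scanning electron microscopy before writing its entry. Light optics can miss fine denticles, and no tooth is guaranteed to be representative: in Elysia, a smooth active tooth can accompany denticulate older ones. Photograph all exposed, mature edges to the end of the descending limb, tilting those that look plain. Record each tooth's position and state, leaving obscured or broken edges unscored. Catalogue any mixture as a finding that weakens the character for identification. Only such a survey will show whether these Thuridilla vary in the same way.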